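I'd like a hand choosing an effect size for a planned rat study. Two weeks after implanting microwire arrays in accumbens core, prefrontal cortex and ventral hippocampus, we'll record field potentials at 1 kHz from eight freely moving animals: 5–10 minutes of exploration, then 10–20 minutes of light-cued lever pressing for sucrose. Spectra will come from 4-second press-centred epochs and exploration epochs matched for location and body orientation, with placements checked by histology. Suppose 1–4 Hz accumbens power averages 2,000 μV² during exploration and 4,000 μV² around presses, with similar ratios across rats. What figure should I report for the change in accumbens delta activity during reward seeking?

Powers of 2,000 and 4,000 μV² correspond to about 45 and 63 μV RMS, both ordinary field potential amplitudes and far below amplifier saturation. A 4-second epoch holds 4–16 delta cycles and gives 0.25 Hz resolution, so the band is adequately measured. Exploration supplies 75–150 non-overlapping epochs before matching, and a trained rat should provide dozens of presses before satiety matters.

The main alternative explanation is slow electrical artifact from approaching and pressing the lever, since matching location and orientation does not match movement. To explain the whole increase, an independent artifact would have to add about 45 μV RMS throughout each epoch, or roughly 130 μV for half a second. Cable swings or knocks can reach that size, but fixed arrays with a normal buffering headstage greatly reduce them, and exploring rats also walk, turn and rear. Such artifacts tend to vary with the electrode and connector, so similar ratios across eight animals make them an unlikely main cause. They would also usually appear as simultaneous deflections across the three regions, which the planned recordings can reveal.

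Slow potentials evoked by the cue or reward may also contribute at 1–4 Hz. These are real neural activity, so they leave the power ratio valid. Subtracting the event-locked average would matter only for a claim about a sustained oscillation.

The figure to report is a twofold increase in accumbens 1–4 Hz power around presses relative to matched exploration, equivalent to +100% or +3.0 dB. The corresponding RMS amplitude increase is about 41%. It should be calculated as the geometric mean of the eight within-rat ratios after routine artifact rejection. For planning, the standardised paired effect is 3.0 dB divided by the between-rat standard deviation of that change, which the two means alone cannot supply.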